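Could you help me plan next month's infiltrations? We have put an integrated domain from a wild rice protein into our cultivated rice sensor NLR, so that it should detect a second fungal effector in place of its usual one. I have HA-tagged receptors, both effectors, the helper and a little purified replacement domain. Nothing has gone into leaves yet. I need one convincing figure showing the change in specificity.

The customary figure shows one co-IP band gained and another lost, but your usual effector could stay associated through the unchanged receptor regions, disguising a success.

Make a domainless receptor now, and blot it alongside the parent and chimera with each effector. Use your purified domain for calorimetry. Give the main panel to cell death with the helper, controlled by omitting effector and helper in turn. Death with only the second effector demonstrates the switch. If the usual effector neither activates nor binds the domain, yet accompanies the domainless receptor, label its band unproductive association.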